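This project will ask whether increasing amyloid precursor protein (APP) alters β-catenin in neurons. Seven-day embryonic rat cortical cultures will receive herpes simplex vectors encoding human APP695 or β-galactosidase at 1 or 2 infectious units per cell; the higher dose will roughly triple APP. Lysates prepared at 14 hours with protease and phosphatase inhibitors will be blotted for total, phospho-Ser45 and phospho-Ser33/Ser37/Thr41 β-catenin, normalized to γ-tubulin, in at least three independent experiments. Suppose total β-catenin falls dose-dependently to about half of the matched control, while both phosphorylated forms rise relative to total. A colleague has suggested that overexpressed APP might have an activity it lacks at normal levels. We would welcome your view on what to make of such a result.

Reading β-catenin turnover from blots is an approach worked out largely in dividing cell lines, where casein kinase 1 primes Ser45 and GSK3 then phosphorylates Thr41, Ser37 and Ser33 to trigger destruction. It assumes that this machinery operates, that the cells stay intact and that the regulated pool is visible in the lysate. Cortical neurons have the machinery, and the dose-matched β-galactosidase vector accounts for infection itself. Much of their β-catenin is bound to cadherins, but that stable pool would tend to mask a cytosolic change. It does affect the ratios, since halving the total doubles them even if the phosphorylated bands are unchanged.

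Excess APP could also injure neurons, allowing caspases to cleave β-catenin. However, losing half the protein relative to γ-tubulin would require widespread injury within 14 hours, which should show as damaged neurites or cleavage fragments. This is a less likely explanation.

The colleague's suggestion is that surplus APP might engage partners it normally does not. That is most plausible with very large excesses or expression in a foreign cell type. Here the normal neuronal isoform rises only about threefold in neurons, and the response is already present at the lower dose. A new activity is not excluded, but even that would be an effect of increasing APP, which is the question being asked. It would matter only for a claim about APP at its resting level, which would need a knockdown.

The result should therefore be taken as showing that raising APP lowers neuronal β-catenin dose-dependently, to about half, in a pattern consistent with increased phosphorylation-dependent degradation. The phosphorylated forms should be reported against γ-tubulin as well as total β-catenin. A cycloheximide chase or rescue by GSK3 inhibition would strengthen the mechanistic claim, but the main finding stands without them.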